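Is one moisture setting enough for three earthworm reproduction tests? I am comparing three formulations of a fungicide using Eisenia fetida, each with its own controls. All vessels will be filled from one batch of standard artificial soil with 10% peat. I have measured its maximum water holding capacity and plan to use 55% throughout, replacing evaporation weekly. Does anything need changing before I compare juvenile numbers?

Go ahead with 55%. Percentages become misleading when you compare different soils, particularly fine natural ones, which can hold water too tightly for worms even at 60% of capacity. Those need matching by suction, at about pF 1.6. Your vessels all contain the same artificial soil, so equal moisture and packing already give equal suction, and the usual 40–60% suits that material. Add water equal to dry mass × (0.55 × capacity − existing content), with both contents in grams per gram of dry soil, and count your dosing solution toward it.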